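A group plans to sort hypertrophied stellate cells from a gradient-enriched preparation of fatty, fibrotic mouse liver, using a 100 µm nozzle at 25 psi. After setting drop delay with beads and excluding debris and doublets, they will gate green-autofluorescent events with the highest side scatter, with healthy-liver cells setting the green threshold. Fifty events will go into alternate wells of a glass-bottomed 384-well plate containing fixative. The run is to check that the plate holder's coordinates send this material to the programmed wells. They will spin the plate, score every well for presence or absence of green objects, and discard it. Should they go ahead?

Green autofluorescence and very high side scatter are not specific to stellate cells in a fatty, fibrotic liver. Their characteristic retinoid signal is best excited in the ultraviolet or violet, and activated cells tend to lose those stores. This gate could well collect lipid-laden macrophages or other pigmented material, even after gradient enrichment. That would trouble me if anyone were going to culture or sequence the wells. Here, though, the plate is scored for where objects landed and then discarded. A green macrophage marks a well as usefully as a green stellate cell, and it belongs to the material this gate would deliver anyway.

The physical behavior of the events matters more. Large cells passing through a 100 µm nozzle can disturb droplet breakoff, so a delay set with beads may give imperfect recovery, and the side stream may fan a little. But fifty events are going into each target well, and the score is only presence or absence. Even substantial losses should leave those wells positive. If droplets stray far enough to enter neighboring wells, the group would want to know, and using the real preparation can reveal that where beads might not.

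Could the readout mislead them? The events are selected for being greener than healthy-liver cells, and this sort of autofluorescence generally survives fixation. Spinning brings cells toward the glass. Some very fatty ones might float, but it is unlikely that all fifty would escape detection in well after well. Fixative can raise background, yet a diffuse glow is distinguishable from discrete objects, and the unsorted wells show what background looks like on the same plate.

Alternating wells also makes the likely positioning errors visible. A one-well offset puts objects in intended blanks, while a shift that preserves the repeating pattern leaves missing positives at an edge. Because every well is scored, either would be noticed, as would drift across the plate.

Identity staining or a larger nozzle would add work without improving the answer about the holder's coordinates. They should run it as described.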